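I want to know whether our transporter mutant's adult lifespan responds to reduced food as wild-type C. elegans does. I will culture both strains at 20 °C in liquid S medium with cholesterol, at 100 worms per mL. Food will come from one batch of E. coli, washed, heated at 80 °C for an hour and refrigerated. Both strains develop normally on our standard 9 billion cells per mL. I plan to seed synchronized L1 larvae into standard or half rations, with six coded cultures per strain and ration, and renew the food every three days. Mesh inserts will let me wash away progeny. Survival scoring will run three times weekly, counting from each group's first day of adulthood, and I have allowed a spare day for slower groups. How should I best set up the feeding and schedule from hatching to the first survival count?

My question concerns adult lifespan, but seeding L1 larvae into different rations changes their development as well. I know that both strains grow normally on 9 billion cells per mL. I have no such knowledge for 4.5 billion, and heat-killed E. coli is a poorer food than live bacteria, so success at the full ration does not tell me how much margin there is.

Several other features look sound. One batch of killed bacteria prevents regrowth from erasing the difference between rations. At only 100 worms per mL, renewal every three days should limit depletion, while the inserts remove progeny that would eat the food and confuse the counts. Six coded cultures per group, scored three times weekly, are reasonable for lifespans measured in weeks.

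Would the spare day take care of slower growth? It would cover a short, uniform delay, and counting from adulthood would keep that delay out of the lifespan. But underfed larvae can mature unevenly, arrest or become smaller adults with different reserves. A transporter mutant might suffer these effects at a ration that wild type tolerates. I would then be comparing healthy wild-type adults with stunted mutants, or with only the hardiest mutants that matured. The survival curves could show a convincing difference in response between strains even if their adults respond to food identically. Shifting the starting day cannot undo that history, whereas delaying the restriction avoids it at almost no cost.

I do not know that half rations would harm the larvae, but I have no need to take that chance. I will raise all synchronized L1 larvae on the standard ration. When each strain reaches young adulthood, judged by stage, I will wash the worms and assign them randomly to six standard and six half-ration cultures at 100 per mL. That is day zero, when I record starting numbers and begin the three-day renewals, with the first survival count two days later.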